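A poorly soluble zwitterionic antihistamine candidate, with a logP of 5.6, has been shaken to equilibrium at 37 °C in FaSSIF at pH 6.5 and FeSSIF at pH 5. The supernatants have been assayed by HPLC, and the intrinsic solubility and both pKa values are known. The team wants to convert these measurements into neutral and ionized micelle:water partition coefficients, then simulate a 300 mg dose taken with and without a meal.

The assay counts drug in water and in micelles. Each aqueous form, neutral at solubility S0 or ionized at Si, partitions in proportion to bile salt molarity B. With W = 55.6 M, this gives:

S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W)

Rearranging isolates the coefficients:

(S − S0 − Si)W/B = S0·Kn + Si·Ki

Two measurements with different Si/S0 therefore determine Kn and Ki. Composition appears nowhere, so the answers describe only the micelles used, and yours lack fatty acids. Oleic acid can roughly halve fasted solubility and move fed solubility either way with pH. Standard coefficients can thus inflate fasted exposure and shrink the predicted food effect.

It follows that each composition needs its own fit. Measure a matched pair containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed. Solve each pair separately, and test the fits in the corresponding fed media at pH 6.5 and 7.

Simulate both states with both sets, provisionally preferring the supplemented one. Support comes from a single compound, so check against fasted clinical exposure, or report both.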